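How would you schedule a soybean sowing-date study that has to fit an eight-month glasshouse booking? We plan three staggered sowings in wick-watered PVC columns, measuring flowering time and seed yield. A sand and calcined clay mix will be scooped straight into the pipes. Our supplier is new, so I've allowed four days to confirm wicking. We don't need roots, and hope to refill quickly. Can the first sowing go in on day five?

Best answer: Your timetable treats a check of physical performance as approval for a whole life cycle, and it saves time on a part whose visible purpose you don't need. Neither tells you how plants will fare. Problems that appear only during growth are especially costly with staggered starts, because later batches are committed before the first reveals anything.

Four days will show whether your mix wicks. It won't identify a calcined clay that wicks well but causes necrotic spots and death before maturity, which could leave all three sowings without seed. Skipping the root-extraction sleeve is a further problem, since soybean in these columns grows stunted and shallow-rooted in bare PVC. The cause is unknown and the size of the effect in your conditions is untested, so you can't correct the yields afterwards or assume that each sowing suffers equally.

Put a full soybean generation on the calendar before the booking begins. Grow those plants in lined columns with the exact clay you will use, and accept it only if they mature healthy. If there isn't time, obtain a product already proven that way. For every sowing, allow time to sleeve each rooting pipe and border pot with polyethylene, open at the bottom so the mix touches the mesh. Then saturate, drain for about four days, and sow.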